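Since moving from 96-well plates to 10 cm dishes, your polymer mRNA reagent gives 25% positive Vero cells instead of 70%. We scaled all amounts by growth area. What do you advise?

The likeliest cause is complex formation in the larger volume, where slower mixing gives larger, less active particles. Keep the concentrations and incubation time that worked, but prepare several 100 to 200 µL mixes, combining each rapidly. Add them dropwise across the dish and rock it rather than swirling.

Also check that the cells are evenly spread and match your 96-well confluence, ideally 70 to 80%. Scaling medium by area gives about 17 mL, so try 10 mL to concentrate the complexes, watching for toxicity.

To locate the problem, test some bulk mix in 96-well plates beside a small-scale mix. If only the bulk mix fails, it's the mixing. If both work, adjust seeding and try 1, 1.5 and 2 times the dose in six-well plates before returning to dishes.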